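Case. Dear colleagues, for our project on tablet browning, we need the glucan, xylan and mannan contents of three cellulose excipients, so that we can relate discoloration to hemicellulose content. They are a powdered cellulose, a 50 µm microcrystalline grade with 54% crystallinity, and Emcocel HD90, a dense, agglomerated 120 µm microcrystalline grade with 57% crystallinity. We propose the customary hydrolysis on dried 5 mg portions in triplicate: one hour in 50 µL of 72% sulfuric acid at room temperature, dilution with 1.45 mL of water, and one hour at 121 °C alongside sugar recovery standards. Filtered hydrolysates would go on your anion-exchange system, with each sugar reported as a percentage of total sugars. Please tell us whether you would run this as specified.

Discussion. Thank you for the details. Your comparison requires the three materials to be hydrolysed to the same extent, so I have looked at where they might behave differently.

Xylose and mannose degrade in hot acid at different rates from glucose, but your recovery standards address that. Drying removes differences in moisture. Crystallinity could affect dissolution, yet 54% against 57% is too small a gap to expect much from, and 72% acid dissolves crystalline cellulose once it reaches it.

Whether it reaches it is less certain. HD90 has more than twice the particle diameter of the other microcrystalline grade and is also denser. You allow one hour at room temperature in a small drop of viscous acid, with no grinding or stirring specified. The outside of a dense agglomerate can swell into a gel while its core remains untouched. After dilution to roughly 4% acid, the autoclave step will do little to that remaining cellulose, although it can still release accessible xylan and mannan.

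Glucose would then be lost preferentially, and nothing in the plan would reveal it. Filtration removes the residue, the soluble standards never have to dissolve, and percentages of total sugars always sum to one hundred. If half the glucan escaped hydrolysis, a true xylan content of 2% could read as nearly 4%, with good agreement among triplicates. You might then attribute browning to a hemicellulose difference that really reflects particle structure. I cannot say that HD90 will dissolve incompletely, but the risk is credible and falls unevenly on your samples.

I would therefore not run it quite as specified. Please grind all three materials to a similarly fine powder, without heating them, and work it into the acid until no particles remain. We should also calculate recovered sugars, as anhydro units corrected by your standards, against the weighed dry mass, which needs no extra injections. If all three give similar totals of about 90% or more, I would trust the percentages. Any grade that falls short should be repeated with a longer concentrated acid step before you relate its composition to discoloration.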